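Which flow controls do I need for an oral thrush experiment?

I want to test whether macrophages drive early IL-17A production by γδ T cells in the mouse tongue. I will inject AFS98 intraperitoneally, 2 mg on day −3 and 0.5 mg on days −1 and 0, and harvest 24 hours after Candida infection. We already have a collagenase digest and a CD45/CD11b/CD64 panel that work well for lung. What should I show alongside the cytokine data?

Most people would show a drop in CD64⁺ cells and call it macrophage depletion, but in the tongue that misidentifies what was lost. Your schedule mainly removes Langerin⁺ dendritic cells (DCs), which are CD64-high here despite expressing the DC factor Zbtb46. Langerin⁻ CD11c⁺MHCII⁺ cells, largely macrophages and monocyte-derived cells, should stay close to control numbers. Monocytes and neutrophils will still arrive.

I would do it this way:

1. Include infected isotype controls as your main comparison, since infection alone lowers Langerin⁺ counts and raises Langerin⁻ counts. Add uninfected mice with and without AFS98 to see what happens to residents.
2. Trim off the muscle, mince, and incubate for 45 minutes at 37°C in trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I. Your lung digest may leave intraepithelial cells behind. Strain and stain, skipping the gradient.
3. Select live CD45⁺CD11c⁺MHCII⁺ events and plot Langerin against CD11b to get four subsets. Use EpCAM in place of Langerin if you need to sort live cells.
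4. Keep CD64 out of your macrophage definition. Both Langerin⁻ subsets lack Zbtb46, but leave the CD11b-low one unassigned, as it is both F4/80-high and Batf3-dependent.
5. Mark incoming monocytes with Ly6C and CCR2. They land in the CD11b-high Langerin⁻ gate and could conceal resident losses.
6. Use beads to obtain cells per tongue. Treatment has worked if Langerin⁺ cells are largely gone, preferably also in stained epithelial sheets.

IL-17A producers will probably decline among γδ T cells, αβ T cells and innate lymphoid cells. The likeliest cause is loss of the DCs supplying IL-1β, IL-6 and IL-23, although surviving cells might also behave differently. That outcome would not establish a macrophage requirement.

The evidence covers just this regimen and time point, leaves room for partial macrophage loss, and says nothing about macrophages outside the gate. Measure again if you change the duration or tissue.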